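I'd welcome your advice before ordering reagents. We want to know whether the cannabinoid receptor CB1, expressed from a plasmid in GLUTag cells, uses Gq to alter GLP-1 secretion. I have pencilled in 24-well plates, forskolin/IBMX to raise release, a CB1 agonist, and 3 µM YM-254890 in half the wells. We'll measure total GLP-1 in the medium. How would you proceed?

Most people would first compare agonist wells with and without YM. That misleads here, because 3 µM YM strongly suppresses forskolin/IBMX-driven secretion in GLUTag cells by itself and could hide any relief from inhibition. Dropping to 100 nM doesn't remove the problem.

I would use 100 nM, checking the dose against agonist-evoked calcium flux, and swap the stimulus for 300 nM PMA, a phorbol ester. YM spares its roughly fourfold response.

Give control and CB1 cells buffer, PMA, or PMA plus agonist, each with and without YM. Verify that PMA-only release holds up and that CB1's effect remains measurable, as PMA can diminish it. Should it be lost, 50 mM KCl is worth trying with the same checks, though the evidence for it is limited.

Divide agonist values by their matching stimulus-only values, and examine the raw numbers as well. If YM shrinks the effect, count that towards Gq involvement. If a clear effect is unchanged, call Gq unnecessary for it, adding that PMA's activation of protein kinase C might conceal another component.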